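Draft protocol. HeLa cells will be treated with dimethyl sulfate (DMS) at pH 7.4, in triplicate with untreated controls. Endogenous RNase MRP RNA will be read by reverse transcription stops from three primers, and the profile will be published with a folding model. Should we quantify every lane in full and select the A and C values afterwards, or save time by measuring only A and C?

Comments. Quantify in full. The shortcut filters data by what each position is supposed to be. Wherever one sequence letter covers more than one chemical species, such a filter can erase the evidence that a residue is different.

In cellular RNA, the letter U also covers pseudouridine, which seems to be more reactive towards DMS. Measuring only A and C would therefore lose possible modification sites, and readers would never know that there had been bands. The mechanism is unsettled and other laboratories report mixed results, so a reproducible U stop needs its own test before it is credited to either modification or structure. Please add these steps.

1. Record U and G stops that exceed the untreated control across replicates, and display them separately in the profile.
2. Enter G and U as missing in the folding input only.
3. Compare reactive uridines with known modification sites.
4. Incubate about 30 micrograms of total RNA, unexposed to DMS, with 0.17 M of the carbodiimide CMCT in urea-bicine-EDTA buffer near pH 9 for 10 minutes at 37 °C.
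5. Precipitate, then incubate in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, for four hours at 37 °C.
6. Map stops beside a control lacking CMCT, and report uridines positive in both assays as probable pseudouridines.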